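A little dichloromethane stays dissolved in water after the layers separate. That is probably why blood extracts shaken with it read low for oxidised glutathione, since the solvent would follow them into the enzyme assay. Octanol, which hardly dissolves, largely avoids the loss.

I also read about parasite testing in cats. DNA prepared from their faeces can retain substances that delay PCR and hide infections, unless these are washed out first. In both cases, the sample seems to bring its own brake into the reaction.

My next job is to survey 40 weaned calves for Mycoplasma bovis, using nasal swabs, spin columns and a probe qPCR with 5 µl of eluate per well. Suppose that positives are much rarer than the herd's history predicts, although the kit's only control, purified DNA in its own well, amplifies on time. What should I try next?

My polymerase would face nasal residues that the control never meets, much as the cat assay faces faecal ones. I could be clearing infected calves.

Sheep nasal extracts tested for M. ovipneumoniae can give several times more positives at 1:10, and still miss most carriers. Nasopharyngeal swabs from sheep provide more target, less background DNA and less inhibition. With calves and a probe assay, I can only suspect the same.

I'll rerun everything neat and at 1:10. Dilution-only positives, or gaps clearly under 3.3 cycles, would indicate inhibition. If neither appears, I'll stay with neat DNA. I'll also compare paired nasal and nasopharyngeal swabs before trusting nasal negatives.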